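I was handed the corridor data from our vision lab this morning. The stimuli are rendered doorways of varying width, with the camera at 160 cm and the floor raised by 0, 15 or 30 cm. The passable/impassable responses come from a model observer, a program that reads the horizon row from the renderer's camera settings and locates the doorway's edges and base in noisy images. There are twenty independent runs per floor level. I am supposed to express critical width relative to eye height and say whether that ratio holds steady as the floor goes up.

My first instinct is to use camera height minus floor rise, which gives 160, 145 and 130 cm. Is there any reason not to?

That subtraction can mislead when people view a displayed scene. They may feel that their eye level is well away from the vanishing point, and it may creep upward with the floor. For human viewers I would collect eye-level settings in every scene and report a subjective ratio too.

These responses, though, come from a program that takes its horizon straight from the camera settings. Its eye level is at the vanishing point by construction, and moving the floor cannot shift it. The geometric value is the right denominator, and I have nothing further to measure.

I will fit a psychometric curve to each run, take the width that gives 50% passable responses, and divide by 160, 145 or 130 cm as appropriate. Then I will compare the mean ratios, with confidence intervals on their differences. If the ratio drifts reliably, I can report that the model departs from eye-height scaling.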